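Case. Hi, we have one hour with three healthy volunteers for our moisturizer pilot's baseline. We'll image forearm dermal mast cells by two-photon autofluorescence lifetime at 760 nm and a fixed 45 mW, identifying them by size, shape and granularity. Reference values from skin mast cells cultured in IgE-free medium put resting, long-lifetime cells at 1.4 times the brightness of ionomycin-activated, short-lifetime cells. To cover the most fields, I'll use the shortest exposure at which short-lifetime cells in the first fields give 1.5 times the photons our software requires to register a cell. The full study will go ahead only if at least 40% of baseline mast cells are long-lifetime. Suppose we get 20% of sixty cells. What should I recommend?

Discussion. Twelve of sixty is well short of 40%. Counting noise would stretch it only to about 32%, although having just three donors widens that. Before calling it a failure, though, I need to ask whether both kinds of cell had the same chance of being counted.

The exposure is set on short-lifetime cells, so anything below two thirds of their brightness goes unregistered. If resting cells are 1.4 times as bright, they sit at 2.1 times threshold and are safe. But that ratio comes from culture without IgE, with ionomycin as the activator. As a matter of known biology, mast cells in skin carry IgE, mature their granules in tissue, and live with different oxygen and nutrient levels. Their autofluorescence depends on metabolism and granule contents. Nor need a short-lifetime cell in healthy skin resemble one forcibly emptied by ionomycin. The brightness order could therefore vanish or reverse.

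Doesn't a longer lifetime guarantee more light? It does only for the same fluorophore in the same amount, which I can't assume. Depth would dim both classes alike, so it creates no bias alone, but at fixed power and with this thin margin it would remove the dimmer class first. Identification by shape cannot rescue cells that never register.

How much loss would it take? With 48 short-lifetime cells, 40% requires 32 long-lifetime cells, so twenty would have to be missing. That is plausible if resting cells sit just below threshold. I can't say that they do, but this acquisition would give the same result whether they were scarce or merely dim, and more fields would repeat the bias.

I'm confident that 20% obtained this way shouldn't cancel the study. I would recommend holding the decision and giving part of the hour to reimaging the same fields in each volunteer at about four times the exposure, still at 45 mW. If additional long-lifetime cells appear, the 40% rule should be judged on counts at the longer exposure. If the fraction stays near 20%, the full study should not proceed.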